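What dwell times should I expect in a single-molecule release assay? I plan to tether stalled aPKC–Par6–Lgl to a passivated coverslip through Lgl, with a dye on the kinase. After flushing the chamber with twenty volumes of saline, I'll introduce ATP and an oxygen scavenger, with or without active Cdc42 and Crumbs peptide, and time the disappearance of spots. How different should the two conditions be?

Best answer: They may be much closer than you hope, because you start timing after a thorough exchange of solution. Tight partners survive such treatment while looser ones drift off, so seeing the former doesn't vouch for the latter. In yeast stress granule preparations, standard markers can pellet normally while another protein from visible foci goes missing, probably lost during lysis.

Your bright spot shows that the kinase stayed, but says nothing about the ADP that it probably held while stalled. Bead-isolated complexes act as though mostly nucleotide-free, and ATP alone dissociates about 80% in a few minutes. This bypasses the slow ADP release that the regulators appear to accelerate. I suspect that your flush will do likewise, giving short dwell times in both conditions and understating the regulation.

Refill the pocket before filming. Try 10–15 minutes in 10 µM ADP and 10 mM MgCl2, hold the stage at 16 °C, and introduce 100 µM ATP, with or without regulators, keeping the ADP present. These conditions come from beads, so compare loaded and unloaded chambers. If I'm right, loading should lengthen dwell times with ATP alone, and the regulators should shorten them again.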